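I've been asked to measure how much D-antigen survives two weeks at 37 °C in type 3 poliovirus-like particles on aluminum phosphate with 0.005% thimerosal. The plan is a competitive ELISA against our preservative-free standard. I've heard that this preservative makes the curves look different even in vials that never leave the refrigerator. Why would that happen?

The effect is real. In this system thimerosal lowers maximum optical density and changes the slope without heat, and aluminum phosphate does nothing comparable. Thimerosal stays in the supernatant after the spin, so some reaches the plate. Perhaps it acts on the coating antigen or antibody, or perhaps it alters the particles in the vial, though merely losing epitopes would push the signal up.

Either way, I can't borrow the standard's shape. Less signal is read as more antigen, so I risk overestimating what survives.

I'll run antibody with dilutions of antigen-free placebo and unheated samples at 100% and 50% of nominal, each with and without thimerosal. A weaker placebo signal means assay interference. A change only where antigen is present sends me looking for particle damage.

Given interference, my leading candidate is a 4 °C reference of the same formulation, with its plateaus and slope fixed for the samples. Percent remaining is 100 × reference EC50/sample EC50, which misses any damage the reference already carries. I'll adopt it if recovery is 80–120% and relative standard deviation is at most 20%.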